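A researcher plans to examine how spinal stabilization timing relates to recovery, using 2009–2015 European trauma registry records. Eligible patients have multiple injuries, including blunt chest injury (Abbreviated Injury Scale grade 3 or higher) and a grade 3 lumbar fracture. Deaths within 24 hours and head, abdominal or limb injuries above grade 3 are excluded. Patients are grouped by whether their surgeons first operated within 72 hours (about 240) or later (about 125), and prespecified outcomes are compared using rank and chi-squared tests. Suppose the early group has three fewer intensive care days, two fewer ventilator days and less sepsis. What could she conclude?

The interpretation depends on why each patient had surgery when they did. Surgeons tend to stabilize the spine early when a patient can tolerate anaesthesia and prone positioning, and to wait when there is poor oxygenation, shock, coagulopathy or early infection. Those same conditions prolong ventilation and intensive care and predispose to sepsis. A poor early course can therefore cause late surgery.

The eligibility rules narrow this problem without removing it. Chest injury of grade 3 or higher ranges from several fractured ribs to life-threatening bilateral lung damage, and patients with identical grades can differ greatly in physiology. As a rough illustration, if the late group contained 20 percentage points more patients with respiratory failure, each needing ten extra ventilator days, that alone would produce a two-day difference in the mean. Such an imbalance is entirely plausible, and rank and chi-squared tests do nothing to adjust for it.

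Survival also affects group membership. Late patients must live beyond 72 hours to have their operation, whereas early patients who die on the second or third day contribute short stays and little time to develop sepsis. Excluding deaths within 24 hours only partly addresses this. Such deaths are probably few in this selected population, so this bias is likely to be much smaller than selection by fitness for surgery.

She could conclude that stabilization within 72 hours is associated with shorter intensive care, less ventilation and less sepsis, but not that it caused them. A real benefit from earlier mobilization is plausible, although the crude differences probably overstate it. The next analysis should adjust for age, chest injury grade, admission physiology, transfusion and centre, ideally comparing patients who were alive and fit for surgery at the same time point, with mortality reported alongside. If the registry lacks physiology over the first three days, substantial confounding will remain.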